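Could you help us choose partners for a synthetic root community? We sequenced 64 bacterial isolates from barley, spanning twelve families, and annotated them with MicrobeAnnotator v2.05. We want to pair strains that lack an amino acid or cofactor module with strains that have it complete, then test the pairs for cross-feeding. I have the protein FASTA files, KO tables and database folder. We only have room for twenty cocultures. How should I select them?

The natural move is to pair strains straight from the completeness matrix, perhaps keeping only KOfam calls for safety. That can give you donors that cannot make the nutrient. Your version of MicrobeAnnotator accepts every hit to profiles that lack a bit score threshold, regardless of score or e-value, and those hits still carry the KOfam label. I would rebuild the matrix first.

1. In your database folder, read ko_list and note each KO whose threshold is not a number. Remove these from every isolate. This is the step that matters most for avoiding false donors.

2. If you need one of these KOs, run its profile against the sequences used to construct it. Take the lowest score as the cutoff for your own hits. Filtering by e-value alone may retain relatives with different activities. If rescoring is impossible, label the affected modules unassessed and base no pairs on them.

3. Retain hits to all other profiles when they meet the listed threshold.

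4. Recover divergent genes, since missing them makes self-sufficient strains look dependent. Obtain unfiltered hits, repeating the search if necessary. For each protein still lacking a KO, consider all hits with an e-value of 1e-5 or lower and at least half the threshold score. Accept the KO if they all agree, and otherwise leave the protein blank. Anvi'o can do this, but set the fraction to 0.5 explicitly.

5. Give each protein its accepted hit with the lowest e-value and recompute the matrix.

6. Compare the original, cleaned and rescued matrices. If a short module is surprisingly complete across unrelated families, find the hits responsible.

Now choose your twenty pairs, examining reference alignments, conserved domains and nearby pathway genes for the deciding calls. These assignments remain predictions, and recovered proteins may handle related substrates, so grow each partner alone without the nutrient before combining them.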